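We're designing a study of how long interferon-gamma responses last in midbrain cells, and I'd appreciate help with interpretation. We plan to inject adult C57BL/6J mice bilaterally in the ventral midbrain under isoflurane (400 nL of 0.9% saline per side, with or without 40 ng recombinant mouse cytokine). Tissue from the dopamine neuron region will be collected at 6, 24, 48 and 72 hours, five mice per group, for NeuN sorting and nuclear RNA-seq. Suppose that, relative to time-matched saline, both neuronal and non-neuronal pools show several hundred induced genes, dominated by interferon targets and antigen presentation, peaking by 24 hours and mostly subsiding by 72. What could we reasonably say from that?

Interferon-gamma signals through STAT1, which induces IRF1 and then antigen-presentation genes over hours. The response fades as the cytokine clears and feedback inhibitors such as SOCS1 act. Nuclear RNA follows that transcription fairly closely, and time-matched saline accounts for the surgery and needle track.

Forty nanograms is a high local dose, so could you be seeing injury or neuronal loss? For that to explain the result, I'd expect stress and cell-death genes to dominate, or a lasting shift as the cell mixture changed. You would instead have the characteristic interferon program, rising and receding in both pools. Losing some dopamine neurons would neither create that program nor explain its decline across both populations, so toxicity doesn't alter the reading.

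You could say that a single dose triggers a strong, transient interferon and antigen-presentation response in both neuronal and non-neuronal cells of the ventral midbrain. At the transcriptional level, it peaks within the first day and has largely resolved by the third.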